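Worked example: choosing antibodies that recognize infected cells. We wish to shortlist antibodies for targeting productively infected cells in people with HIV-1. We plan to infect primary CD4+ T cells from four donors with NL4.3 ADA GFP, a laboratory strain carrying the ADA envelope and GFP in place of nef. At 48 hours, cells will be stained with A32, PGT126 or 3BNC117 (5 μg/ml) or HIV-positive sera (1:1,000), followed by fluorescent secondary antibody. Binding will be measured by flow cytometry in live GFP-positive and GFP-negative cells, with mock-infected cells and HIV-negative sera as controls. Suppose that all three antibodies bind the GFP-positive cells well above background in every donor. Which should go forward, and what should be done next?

The stain reports any accessible epitope on a cell, so the question is whether these cells display Env as infected cells in a patient would. Your reporter has GFP in place of nef. Nef normally removes CD4 from the surface, and Vpu and Env only partly compensate for its absence. The remaining CD4 can engage Env on the same cell and open it, exposing the inner-domain epitope that A32 recognises. With functional Nef and Vpu, as in most patient viruses, Env stays largely closed and A32 binds poorly.

This effect is large enough to change the shortlist. Even if A32 were useless against productively infected cells in patients, you would expect it to stain these GFP-positive cells in all four donors. Mock cells and HIV-negative sera cannot reveal the problem, because the binding really is to Env. Positive patient sera offer no reassurance either, since they contain many antibodies to CD4-induced epitopes. PGT126 and 3BNC117 recognise closed trimers, so their binding does not depend on this defect.

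Shed gp120 captured by CD4 is a second source of A32 signal. It should be most obvious on GFP-negative cells compared with mock cells, but residual CD4 could let it contribute in the GFP-positive gate too. Such staining would warn that A32 may direct killing towards uninfected cells.

I would take PGT126 and 3BNC117 forward provisionally and hold A32 back. Next, repeat the staining with matched Nef-intact and Nef-deficient viruses, plus several primary or transmitted/founder clones with intact nef and vpu. Identify infected cells by intracellular p24 and co-stain CD4 with a non-competing antibody such as OKT4. I expect A32 binding to fall to near background on p24-positive CD4-low cells, while the other two persist on strains carrying their epitopes. Then confirm that they eliminate those cells, ideally including cells expanded from people with HIV-1.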